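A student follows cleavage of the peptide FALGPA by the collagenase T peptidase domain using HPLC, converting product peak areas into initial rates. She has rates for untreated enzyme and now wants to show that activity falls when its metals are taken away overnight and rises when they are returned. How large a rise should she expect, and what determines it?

Product comes from molecules that stayed active, fraction r, plus those that reload, fraction q of the remainder. Thus, restored rate/depleted rate = [r + q(1 − r)]/r.

The chelator determines q. After 1,10-phenanthroline, q is near zero with zinc, calcium or both, giving a ratio of one. After EDTA, both metals together restore activity, but r remains substantial even overnight, so expect only a few-fold rise.

Therefore, use 10 mM EDTA, desalt, and add 10 µM ZnCl₂ plus 10 mM CaCl₂. Results differ between laboratories, so check recovery against equally supplemented, mock-treated enzyme.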